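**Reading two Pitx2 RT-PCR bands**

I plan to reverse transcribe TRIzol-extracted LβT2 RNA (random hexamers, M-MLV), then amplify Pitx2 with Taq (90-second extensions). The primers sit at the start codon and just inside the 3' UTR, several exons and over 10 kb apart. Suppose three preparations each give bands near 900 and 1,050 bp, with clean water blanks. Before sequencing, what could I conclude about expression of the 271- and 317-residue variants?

RT-PCR copies spliced RNA, so primers at the start codon and just inside the 3' UTR give a product equal to the coding sequence plus a short untranslated stretch. Including the stop codon, 271 residues need 816 bp and 317 need 954 bp. Adding roughly 90 bp of UTR to each gives about 900 and 1,040 bp, so both the sizes and their 138 bp spacing fit your bands.

Could genomic DNA carried through the TRIzol extraction supply one of them? In the genome your primers lie over 10 kb apart, and Taq copies roughly 1 to 2 kb in 90 seconds. That template would not amplify, and its product would be about ten times too large anyway. The clean blanks also argue against contaminated reagents.

With the same result in three preparations, you could conclude that LβT2 cells express two spliced Pitx2 transcripts, very likely those encoding the 271-residue variant (900 bp) and the 317-residue variant (1,050 bp). Sequencing will confirm the exact splice junctions.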